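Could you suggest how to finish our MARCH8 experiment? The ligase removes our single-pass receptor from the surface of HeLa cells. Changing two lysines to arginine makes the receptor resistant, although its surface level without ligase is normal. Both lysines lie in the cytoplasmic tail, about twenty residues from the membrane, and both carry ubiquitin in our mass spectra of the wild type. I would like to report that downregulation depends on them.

Go ahead with that reading. Resistance can mislead when substitutions lie in the transmembrane helix, where a new side chain may interfere even though the original was dispensable. Claiming a requirement there calls for replacing the whole helix with a featureless one. Your changes, however, remove observed ubiquitin attachment sites far out in the tail, so you have no need of that construct.

Repeat the surface staining with and without MARCH8, confirm that ligase-dependent ubiquitination falls in the double mutant, and test each lysine separately to see whether either suffices.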